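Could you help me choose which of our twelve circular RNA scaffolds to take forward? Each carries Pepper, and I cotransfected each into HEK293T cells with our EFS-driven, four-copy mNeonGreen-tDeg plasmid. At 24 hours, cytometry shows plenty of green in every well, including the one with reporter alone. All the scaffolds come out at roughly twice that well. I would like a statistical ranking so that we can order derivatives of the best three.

Numbers like these tend to arise when reporter is made faster than cells degrade it, so it glows without Pepper. Even EFS can do this, and the background compresses differences between scaffolds. Postpone the ranking. Put the reporter under UbC and miniCMV, and test each with and without one scaffold, keeping its expression comparable. Divide mean fluorescence with aptamer by that without. Keep the promoter with the highest ratio, a nearly dark control and usable signal. UbC may approach tenfold, though evidence is limited, so check yours. Then rerun and rank all twelve.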